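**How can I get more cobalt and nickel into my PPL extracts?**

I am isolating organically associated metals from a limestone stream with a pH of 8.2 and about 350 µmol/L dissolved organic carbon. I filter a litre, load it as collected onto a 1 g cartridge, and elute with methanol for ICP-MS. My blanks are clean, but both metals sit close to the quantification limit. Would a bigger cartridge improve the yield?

**Best answer**

You already have enough sorbent, since a gram handles about 1 mmol of carbon. What will help is bringing the filtered water to pH 2 with trace-metal-grade HCl.

Leaving the water untouched seems kinder to the complexes, but PPL holds charged molecules poorly, and most of your ligands are charged. They end up in the waste along with their metals. Once protonated, about four times as much organic matter sticks, which outweighs the metal released by acid. Expect roughly four times the cobalt and twice the nickel.

Run methanol and then 0.01 M HCl through the cartridge, and load the acidified sample slowly. Wash with two cartridge volumes of 0.01 M HCl, dry with nitrogen, and elute with 5 mL or more of methanol.

These factors rest on limited evidence, so compare blank-corrected replicates of your stream at both pH values. Don't count on the nickel gain at salinities of about 17 or more. If you also need intact native complexes, keep a natural-pH extract, because higher yield does not show that they survived.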